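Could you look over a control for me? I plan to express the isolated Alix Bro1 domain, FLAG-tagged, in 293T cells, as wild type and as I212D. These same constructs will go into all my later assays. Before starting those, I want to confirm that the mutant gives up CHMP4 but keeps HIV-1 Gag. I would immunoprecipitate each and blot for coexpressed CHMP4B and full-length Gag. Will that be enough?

Yes, it will. A full-length partner can conceal damage when it is held at two sites, because the surviving contact may keep it on the beads. Your construct has no V domain to bind p6, so its Gag band depends on the nucleocapsid contact and reports on it directly. I212D spares Gag binding in isolated Bro1, so expect a band.

Run both versions together with matched inputs, comparable expression and an empty-vector lane. If the mutant loses CHMP4B and recovers Gag as wild type does, accept the control and proceed.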